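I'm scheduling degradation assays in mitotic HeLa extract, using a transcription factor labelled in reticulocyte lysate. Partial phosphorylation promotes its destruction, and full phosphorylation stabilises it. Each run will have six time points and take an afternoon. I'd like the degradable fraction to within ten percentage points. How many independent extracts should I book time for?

Before counting extracts, look at the step that every run shares: making the substrate in a mixture that is still chemically active. Such a step can convert some material into a related form, and repetition won't average that away. Plant extraction is an example. Mild acidity turns the precursor arogenate into phenylalanine, so every replicate of a precursor-rich leaf reads high.

In your case, reticulocyte kinases can phosphorylate the factor during translation. In mitotic frog extract, that hastens conversion to a hyperphosphorylated form that escapes degradation. Whether it matters in HeLa extract needs checking, but if it does, more replicates will only tighten the error bars around an underestimate.

Book a paired comparison first. Divide a translation, and incubate one part with alkaline phosphatase beads for 30 minutes at 37°C. Run each part through its own desalting spin column, making sure that the beads stay behind. Assay equal volumes side by side, summing all forms of the factor and comparing final levels as well as rates. Repeat in perhaps three extracts, with one lysate lot. Adopt the treatment if it consistently leaves less residue, and calculate your replicate number from the scatter of the preparation you choose.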